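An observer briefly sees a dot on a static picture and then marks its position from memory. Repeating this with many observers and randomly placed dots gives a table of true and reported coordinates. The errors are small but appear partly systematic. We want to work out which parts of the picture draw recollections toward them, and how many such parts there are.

A hasty four-prototype fit would return its own assumption as the count, potentially merging and misplacing regions. Moving the four to the corners keeps that assumption.

Consider how a response arises. Position x leaves a noisy trace m. An observer with prior p(x) forms the posterior p(x|m) = p(m|x)p(x)/p(m) and samples a response y. One response moves only slightly, but making it the next stimulus creates a Markov chain:

T(y|x) = ∫ p(y|m)p(m|x) dm.

Averaging over the prior gives

∫ T(y|x)p(x) dx = ∫ p(y|m)p(m) dm = p(y).

The prior is therefore stationary. If observers share it and sample their posteriors, serial reproduction reveals its whole density without a preset count.

1. Start about 500 chains uniformly at random. Show each dot and picture for one second, wait one second, and collect the response with the picture randomly shifted.
2. Relay each response to someone new to that chain for about 20 iterations, continuing if the distribution still changes.
3. Smooth the endpoints with Gaussians about 0.025 of image size wide for shapes, or 0.04 for scenes, guided by within-chain standard deviations. For finer detail, average N(μ, Σ + λ²I) over chains, using each chain's mean and covariance, with λ around 0.015 to 0.02.
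4. Describe position, strength and elongation, expecting graded structure near edges and vertices. Count peaks that survive splitting the chains into halves and varying the smoothing.
5. Check the assumptions. Random filler trials should leave the map unchanged, and within-person chains should support a shared prior.
6. Because unbiased responses also collect where noise is low, test whether neighboring errors align beyond chance. Measure precision separately with same-or-shifted judgments across a grid.

Report smoothing and viewing conditions, since brief exposures can simplify the map. The count describes this group under those conditions.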